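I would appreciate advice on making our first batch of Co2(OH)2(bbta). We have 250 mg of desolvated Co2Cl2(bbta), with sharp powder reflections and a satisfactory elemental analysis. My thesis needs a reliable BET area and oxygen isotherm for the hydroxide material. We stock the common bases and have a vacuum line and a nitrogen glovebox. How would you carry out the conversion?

Most people would reach for aqueous KOH, since that route is published. Unfortunately, it can generate substantial Co(OH)2 beside your product, probably by detaching cobalt from the linker. Both your measurements are per gram, so both would suffer. A generous excess of weak base delivers the hydroxide more gently.

1. Cover your powder with 250 mL of 1 M aqueous ammonia and leave it for 24 hours at room temperature.
2. Filter and do this twice more with new solution. Keep the full volume, because it carries the chloride away.
3. Steep the solid in water for at least three days, changing it daily, until it no longer turns basic.
4. Rinse the yellow-orange powder with methanol, heat it at 160 °C under vacuum for 12 hours, and move it into your glovebox.

Reports from different groups do not all agree, so confirm the outcome yourself. Chlorine analysis tests exchange, while diffraction and CHN analysis test purity. Include CHN even if the pattern looks clean, because diffraction misses amorphous material and cobalt fluorescence can bury weak peaks.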